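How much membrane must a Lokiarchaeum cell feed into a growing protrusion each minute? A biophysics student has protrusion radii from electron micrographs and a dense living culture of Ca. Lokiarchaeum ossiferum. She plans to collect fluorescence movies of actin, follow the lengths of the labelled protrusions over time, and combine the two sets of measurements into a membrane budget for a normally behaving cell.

A cylindrical protrusion of constant radius r has side area A = 2πrL, so it gains membrane at dA/dt = 2πrv, where v = ΔL/Δt.

A fluorescence movie yields L only if the probe enters the cell and binds its actin. Success in eukaryotes guarantees neither step in an archaeon. FastAct_X and SiR-actin scarcely mark this species, while original FastAct marks bodies and protrusions. Different affinity is a plausible cause, though it has not been separated from uptake. Hence she should locate actin with original SPY650-FastAct, diluted 1:1,000 and incubated anaerobically for no less than three hours.

Labelling also changes the motion. Write v(stained) = f × v(native), where f is roughly one half. Because membrane demand is proportional to speed, a budget based on fluorescence would be about half the true value.

Since f is poorly established, she should measure v(native) directly. She can film unstained cells from the same culture by phase contrast, align on cell bodies, and read ΔL/Δt from kymographs. The required result is dA/dt = 2πr × v(unstained), with f = v(stained)/v(unstained) reported separately.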